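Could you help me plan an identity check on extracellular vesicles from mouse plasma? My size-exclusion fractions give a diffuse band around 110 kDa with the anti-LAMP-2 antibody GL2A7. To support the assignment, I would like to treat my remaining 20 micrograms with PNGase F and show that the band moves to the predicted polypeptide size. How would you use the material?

GL2A7 can lose its signal once PNGase F acts on mouse LAMP-2, so expect even authentic protein to give an empty lane. Before spending your vesicles, get an antibody validated on deglycosylated LAMP-2, perhaps against the appropriate isoform's cytoplasmic tail. Reports are sparse and inconsistent, so first try both antibodies on spare mouse lysate, with and without enzyme. Then divide your vesicles between a digest and an identically handled mock. Probe with the validated antibody and look for a drop to about 40-50 kDa, which would support your assignment.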